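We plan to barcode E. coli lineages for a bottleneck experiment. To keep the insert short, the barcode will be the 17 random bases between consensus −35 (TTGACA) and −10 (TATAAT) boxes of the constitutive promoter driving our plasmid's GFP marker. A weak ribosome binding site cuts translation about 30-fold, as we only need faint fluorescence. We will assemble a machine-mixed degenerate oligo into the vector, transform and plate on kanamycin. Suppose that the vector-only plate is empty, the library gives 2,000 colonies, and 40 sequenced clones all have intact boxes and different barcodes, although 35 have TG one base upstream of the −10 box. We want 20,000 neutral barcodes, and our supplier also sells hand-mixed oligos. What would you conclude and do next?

I would expect TG at a given position in one clone in sixteen, so two or three of forty, and I have 35. Could machine mixing do that? Even with T and G each at 40%, I would get only 16%, and the bias would run along the whole spacer. Hand mixing addresses an effect far too small. The barcodes all differ, which excludes a jackpot clone, and the empty control plate excludes vector background. An ordering error that fixed those bases should have left almost no exceptions.

That leaves selection before I picked the colonies. I know TG at this position as the extended −10 element, which strengthens polymerase binding, so the barcode is probably altering the promoter. Might cells benefit from more transcription? GFP offers them nothing, and kanamycin resistance should have its own promoter, so helpful readthrough seems unlikely.

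Might they instead be escaping a burden? The weak ribosome binding site makes GFP protein cheap, but it does nothing to reduce transcription initiation. Two consensus boxes at ideal spacing can drive enough transcription to disturb plasmid replication or maintenance. At first TG seems to point the wrong way, since it usually strengthens promoters. However, adding contacts to an already consensus promoter can hold polymerase so tightly that it escapes poorly. TG could therefore lower output here, and my colonies may be the survivors with throttled promoters. If most TG clones survived, about 1,750 of them imply some 28,000 initial transformants, over nine tenths of which were lost.

I am confident that there was selection, though less sure of that mechanism. Either direction of effect undermines neutrality, and plating ten times more would only collect more selected promoter variants, whose fitness differences could masquerade as a bottleneck.

I will rebuild with the barcode outside the promoter, in an untranscribed site shielded by terminators, and drive GFP from one fixed, weak promoter, still using machine-mixed oligos. Before the bottleneck experiment, I will sequence the new pool before and after passage at large population size to confirm that barcode frequencies hold steady.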